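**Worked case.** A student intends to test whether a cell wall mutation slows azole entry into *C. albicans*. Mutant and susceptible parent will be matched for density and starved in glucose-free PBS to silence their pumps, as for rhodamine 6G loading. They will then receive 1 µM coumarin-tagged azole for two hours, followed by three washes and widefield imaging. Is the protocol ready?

The design shuts down metabolism to isolate one process, on the strength of experience with a different dye. Starvation, however, stops much besides export. If a probe's accumulation relies on anything else that stops, the signal disappears along with the unwanted variable.

For the tagged azole, that requirement is probably growth. Neither its lipophilicity nor the uptake of radiolabelled fluconazole by starved cells guarantees visible fluorescence after washing. Parent and mutant would both sit near background, inviting the unsupported conclusion that the wall makes no difference.

The protocol needs revision, because PBS supports rhodamine labelling but not labelling by this azole, even when glucose is added. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe directly. Sample over the next two hours and confirm that the parent labels. Avoid a late endpoint, when the drug can promote its own entry, probably by injuring membranes. Since the pumps will now be working, measure rhodamine efflux separately before attributing any difference to the wall.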